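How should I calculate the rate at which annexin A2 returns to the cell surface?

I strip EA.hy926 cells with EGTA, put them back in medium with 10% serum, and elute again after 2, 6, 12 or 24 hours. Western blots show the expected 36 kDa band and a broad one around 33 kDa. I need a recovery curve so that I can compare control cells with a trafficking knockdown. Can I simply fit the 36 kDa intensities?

Best answer: Protect the protein before fitting anything, because your curve currently mixes delivery with N-terminal cleavage. Plasmin is the familiar culprit, but a chymotrypsin-like activity, probably supplied by serum, can make much of the 33 kDa material. Their likely cutting sites are just five residues apart, so one band can conceal both products. Inhibit only one enzyme and the other keeps draining your 36 kDa signal.

1. Strip with 10 mM EGTA in calcium- and magnesium-free Hank's solution at 4°C for 20 minutes.
2. Begin recovery in your usual medium with **both 30 µM chymostatin and 0.66 µM α2-antiplasmin**. This is the step that matters most. Add chymostatin fresh, as it is short-lived in water. Cells reportedly tolerate 24 hours, but inspect yours.
3. Set up parallel wells with no inhibitor and with each separately. Do this for unstripped cells too, since plasmin's contribution is more apparent after stripping.
4. Elute with EGTA at each time point. Use a gel that separates 30–36 kDa well, a C-terminal antibody, and lysate of stripped cells to mark full-length protein.
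5. Read position and sharpness along with intensity. A tighter band, a slightly larger fragment or a new band near 31 kDa suggests continuing cleavage. Accept only very faint signal below 36 kDa.
6. Test your serum and any supplement with a chromogenic chymotrypsin substrate. Even weak activity may matter.
7. Clear the medium at 2,000×g for 5 minutes, pellet membranes at 17,000×g for 30 minutes, and blot them. Plasmin inhibition, including this combination, can increase release of membrane-bound annexin A2.

Then fit the protected 36 kDa signal, describing it as net surface accumulation under inhibitors. The evidence is qualitative and limited to one endothelial line, and the chymotrypsin-like enzyme is unidentified, so repeat step 3 whenever you change cells or serum lot.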